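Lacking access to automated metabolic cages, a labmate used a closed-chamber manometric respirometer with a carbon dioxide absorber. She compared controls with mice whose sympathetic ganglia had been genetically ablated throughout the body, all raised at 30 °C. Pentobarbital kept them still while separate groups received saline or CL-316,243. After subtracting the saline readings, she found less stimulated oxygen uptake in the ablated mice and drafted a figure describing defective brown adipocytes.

The figure's claim is premature. Whatever instrument reads the oxygen, anesthetized mice lacking sympathetic support may underuse normal brown fat, probably because their hearts and lungs cannot meet demand. Saline never creates that demand, so subtracting it leaves the bias.

Repeat with awake mice in a ventilated respirometer at 33 °C. Give each 90 minutes to adjust, then saline, a standard recovery interval, and subcutaneous CL at 1 mg/kg. Compare sustained increases, excluding handling spikes. Before blaming adipocytes, measure CL-stimulated respiration in collagenase-digested tissue from both groups.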